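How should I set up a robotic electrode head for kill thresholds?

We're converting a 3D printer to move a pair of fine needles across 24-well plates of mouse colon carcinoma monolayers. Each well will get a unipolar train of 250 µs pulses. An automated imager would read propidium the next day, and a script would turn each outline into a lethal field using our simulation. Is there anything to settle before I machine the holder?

Yes, make room for a fatter cathode and book the imager for the same day.

A robot faces the same problems as handheld needles. Lethal unipolar trains at 100 µs and above make a thin cathode fizz, and your simulation contains no gas. Field distortion is a likely consequence rather than a demonstrated one, but widening the cathode does remove the bubbling. Also, lesions reach full size at 2–4 hours and then either hold or recede. Your script would read a receded edge as a higher threshold.

1. Build the head with hollow stainless steel electrodes: a 1.2-mm cathode and a 0.5-mm anode on 2.2-mm centers.
2. Rerun the simulation for that head at 1 V.
3. Program two voltages, in different wells, that land the edge 0.3–1 mm from the anode.
4. Dispense 75 µM propidium 2–4 hours after each well's train, then image.
5. Have the script find the edge along a line from the anode center, square to the electrode axis. Threshold is the simulated field there times the applied voltage.

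Those voltages and that measuring line work, though they haven't been shown to beat alternatives.

This advice rests on one mouse colon carcinoma line in medium with 25 mM HEPES, and other labs get mixed results. While commissioning, fire your highest-charge train with both cathode sizes and watch. If the wide one still makes gas, try going wider or cutting the charge. Also stain separate replicate wells early and at 24 hours, with unpulsed controls, analyzing each head with its own simulation.

Matching borders mean you can keep the overnight schedule, and growing lesions mean you should stain later. Shrinkage beyond well-to-well scatter calls for early staining plus an independent viability assay, since some stained cells might still recover. Until you have that comparison, build for the wide cathode and schedule staining at three hours.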